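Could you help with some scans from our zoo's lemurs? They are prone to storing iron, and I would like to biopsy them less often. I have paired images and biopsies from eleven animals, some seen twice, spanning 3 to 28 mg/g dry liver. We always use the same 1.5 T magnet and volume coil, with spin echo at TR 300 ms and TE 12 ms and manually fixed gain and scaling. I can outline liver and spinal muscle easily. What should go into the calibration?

Each intensity in these images is the tissue's signal multiplied by a scanner scale factor, with noise on top. People divide liver by muscle to eliminate that factor. Yours is fixed, so division may mostly import the muscle's variability, especially at your short TR and iron levels. Start with the liver intensity itself.

Average about 10 × 10 mm of even liver on a middle slice, away from vessels and artifacts, and call that S. Fit ln(iron) = a + b × S, using a random effect for lemur and letting residual variance depend on signal. A new scan then gives iron as exp(a + b × S).

This advice rests on limited minipig evidence, so test it in your species. Fit liver/muscle the same way, hold out one lemur at a time, and compare percentage errors against biopsy. Use muscle only if it shrinks them. Check any fibrotic livers separately, watch for drift with a phantom, and stop using the curve if the hardware, gain or scaling changes.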